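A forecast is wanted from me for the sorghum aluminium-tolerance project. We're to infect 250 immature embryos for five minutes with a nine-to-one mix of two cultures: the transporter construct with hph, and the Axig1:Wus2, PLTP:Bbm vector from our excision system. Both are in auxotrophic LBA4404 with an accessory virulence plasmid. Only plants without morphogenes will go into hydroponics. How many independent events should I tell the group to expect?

Before multiplying anything, I should ask whether each borrowed piece is still doing its old job. One isn't. In the excision system, the cell that produces the regeneration signal is the cell that regenerates. Now producer and beneficiary are different cells. Whenever that happens, a low output that was perfectly adequate can leave the beneficiary below the level it needs.

For us, the beneficiaries are the transporter-only cells, and their supply depends on Axig1, a weak promoter. So the familiar 10–12% would be an overestimate, and the real answer could be zero. We might then decide that the transporter harms regeneration. I can't call the promoter the proven culprit, since the sorghum evidence is slight and other vector differences could contribute, but it's the probable one, and maize work points the same way.

I'll tell the group that Wus2 must be strongly expressed to act on neighbours, and that we need a vector with PLTP on both Wus2 and Bbm before dissecting. With that, 250 embryos suggests 25–30 independent, morphogene-free events. I'll plan around a dozen, since our trait may do worse than a reporter. I'll count events only after PCR for trait, marker and morphogenes, with junction analysis for plants sharing an embryo.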